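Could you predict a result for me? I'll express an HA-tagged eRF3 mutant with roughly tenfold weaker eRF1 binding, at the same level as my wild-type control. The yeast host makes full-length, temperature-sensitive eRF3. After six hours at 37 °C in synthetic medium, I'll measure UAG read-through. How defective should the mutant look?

That depends partly on the broken copy you're leaving in the cell. Broken parts can get in the way where absent ones cannot. The enzyme DTX2 tolerates losing its recognition domains, yet falters when they're merely mutated, perhaps because they misfold or obstruct it.

Your obstruction would be different: host eRF3 may tie up eRF1, yielding it to wild type more readily than to your mutant. Read-through could then overstate the defect, even for 37 °C. I can't give a size, and labs report bias both ways, since residents that self-associate can apparently shelter mutants in mixed assemblies.

So check whichever result you get. Repeat with identical plasmids in a doxycycline shut-off strain, also at 37 °C, after showing by blot that untagged eRF3 has disappeared. Attribute to the mutant only the excess read-through measured there.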